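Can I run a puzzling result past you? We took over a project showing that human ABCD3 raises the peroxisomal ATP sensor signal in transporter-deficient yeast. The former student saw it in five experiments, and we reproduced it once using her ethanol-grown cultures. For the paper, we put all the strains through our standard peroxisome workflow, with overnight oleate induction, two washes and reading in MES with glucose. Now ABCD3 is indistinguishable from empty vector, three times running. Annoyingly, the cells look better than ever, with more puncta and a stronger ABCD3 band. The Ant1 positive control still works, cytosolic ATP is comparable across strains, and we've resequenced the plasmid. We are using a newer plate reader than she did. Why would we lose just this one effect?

My best bet is the switch from ethanol to oleate. Cells convert oleate to oleoyl-CoA, a good ABCD3 substrate that appears to compete with ATP, although that mechanism is unproven. You can therefore lose the effect despite more puncta and more protein. Ant1, a dedicated nucleotide carrier, would still work, and washing wouldn't remove intracellular lipid. Returning to ethanol should fix this. Leave out Tween 80 too, since it is an oleate ester.

The other possibilities are less likely:

- Imported fatty acid may consume peroxisomal ATP during reactivation, which ethanol would also fix.
- Oleate may raise background ATP entry, hiding a modest contribution. Look for a higher empty-vector baseline, which would also favour returning to ethanol.
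- Glucose in the reading buffer, if she didn't use it, could raise ATP enough to obscure a small difference. Check her buffer and timing, though glucose normally helps by keeping cytosolic ATP comparable.
- The new reader is least likely, although a compressed range could preserve only Ant1's effect. Match her wavelengths and bandwidths.

Split one preculture each of empty vector, ABCD3 and Ant1 into her ethanol medium, that medium plus oleate, and your standard oleate medium. Read each with and without glucose, using three transformants. If adding oleate abolishes the effect, publish with ethanol and follow up with an oleate titration, a detergent-only control and ATPase-dead ABCD3 to probe the competition. If ethanol fails too, repeat her exact protocol from her frozen stocks, on the old reader if possible.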